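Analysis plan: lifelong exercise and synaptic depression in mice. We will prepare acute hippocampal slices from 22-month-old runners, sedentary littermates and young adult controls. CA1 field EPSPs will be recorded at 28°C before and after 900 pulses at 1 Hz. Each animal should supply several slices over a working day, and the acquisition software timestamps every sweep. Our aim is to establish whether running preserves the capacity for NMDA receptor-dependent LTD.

Time from dissection to train will be fixed by design. In rat slices, LTD becomes fully expressible only after several hours, and later in aged tissue. Equal rest periods could therefore make a slower group appear less capable, while pooling the day's recordings would conceal the pattern.

The timing evidence is narrow and may not transfer to mice. We will first plot pilot LTD against time since dissection for all three groups, covering about three to eight hours. The primary window will provisionally be five to seven hours, and it will move later if any curve is still rising. Stable baselines will not count as evidence of a plateau.

Slices will be held at 28–30°C in 2.5 mM calcium and 1.5 mM magnesium, with train times balanced across groups. We will verify that 80 µM D-APV blocks LTD in the chosen window.

The outcome is 100 × (1 − slope 30–40 minutes after the train / baseline slope). We will model group, time and their interaction, nesting slices within mice. Results at three to five hours will be reported separately, because waiting could mask a real deficit.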